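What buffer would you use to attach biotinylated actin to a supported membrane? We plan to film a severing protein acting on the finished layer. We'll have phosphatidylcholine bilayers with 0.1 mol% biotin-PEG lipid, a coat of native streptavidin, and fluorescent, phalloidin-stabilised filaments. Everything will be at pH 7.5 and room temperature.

People generally load in strong salt, so ask whether that much of a supporting ingredient could weaken a wanted interaction. Salty washes can dim the staining of plant walls by certain antibodies, probably by loosening their binding.

Something similar happens with avidin, probably because salt cancels its pull on oppositely charged actin. But there must be an attraction to lose. Native streptavidin has a pI near 5, so at your pH it is negative, like actin. Screening only eases their repulsion.

Use the usual 0.5–1 M KCl. Add 10–100 nM actin with a cut tip and wait ten minutes, repeating until coverage is steady, typically after two to five rounds. Rinse with five to ten chamber volumes of that buffer before changing to your assay solution.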